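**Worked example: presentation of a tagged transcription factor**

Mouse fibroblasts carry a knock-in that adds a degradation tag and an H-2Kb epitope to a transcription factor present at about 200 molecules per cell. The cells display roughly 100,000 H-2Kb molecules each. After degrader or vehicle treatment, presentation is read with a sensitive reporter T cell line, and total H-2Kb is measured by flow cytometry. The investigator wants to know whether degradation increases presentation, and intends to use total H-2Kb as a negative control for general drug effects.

Surface class I levels depend partly on peptide supply, because the molecules need suitable peptides to leave the endoplasmic reticulum efficiently and remain stable. When a degrader suddenly destroys a large store of protein containing a strong epitope, the presenting allotype's total can therefore rise. The evidence for this is narrow, but in that setting a flat total cannot be required, and dividing by it can hide real induction.

Here the store is about 200 molecules. Even if every one yielded a surface complex, they would add about 0.2% to the existing H-2Kb, well below ordinary staining variation. The real yield will be far smaller. Peptides from this target cannot measurably move the total, so the planned control is sound.

Proceed as follows.

1. Treat knock-in and parental cells with degrader or matched vehicle. Sample from about 30 minutes to a day, since presentation may peak early.
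2. Confirm loss of the target with an assay sensitive enough for its abundance.
3. At each time, wash and lightly fix one portion of cells to stop further processing. Quench the fixative, wash again and add the reporter T cells.
4. Subtract the response to parental cells, and compare degrader with vehicle within the reporter's responsive range.
5. Stain another portion for total H-2Kb with an allotype-specific antibody. Gate on live single cells and compare median fluorescence across replicates.

A stronger reporter response with unchanged H-2Kb supports increased presentation of the epitope without general upregulation. If the total does move, investigate it as you would any failed negative control. A change that also occurs in parental cells points to the compound itself, whereas one restricted to knock-in cells suggests a consequence of losing the transcription factor.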